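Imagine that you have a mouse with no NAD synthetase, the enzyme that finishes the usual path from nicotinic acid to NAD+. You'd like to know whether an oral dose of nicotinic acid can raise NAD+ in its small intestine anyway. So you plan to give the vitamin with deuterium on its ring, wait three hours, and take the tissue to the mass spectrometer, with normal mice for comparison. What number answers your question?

You want the change in the whole pool. A ring label tells you where the ring went, and in this mutant tissue the dose raises NAD+ that carries no label. Count only heavy molecules and you overlook that response.

So give saline to other mice of each genotype. Measure absolute amounts of unlabeled, labeled and total NAD+, and subtract each saline mean from its dosed mean. The split between light and heavy is a clue to the route, though it cannot name an enzyme. Answer the question with the rise in total NAD+.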